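In mapping where proteins sit on RNA, a nitrocellulose membrane has one job: to keep RNA that is linked to protein and let loose RNA go. Certain membranes keep some loose RNA too. Nobody knows why, but the surplus is easily credited to the protein.

A comparable false credit arises in the minute metal chambers used to watch individual molecules meet. Dye-tagged protein settles on the chamber surface, and its glow can be scored as an encounter with the target. Whatever the chemistry in each case, material retained by the equipment is attributed to the specimen.

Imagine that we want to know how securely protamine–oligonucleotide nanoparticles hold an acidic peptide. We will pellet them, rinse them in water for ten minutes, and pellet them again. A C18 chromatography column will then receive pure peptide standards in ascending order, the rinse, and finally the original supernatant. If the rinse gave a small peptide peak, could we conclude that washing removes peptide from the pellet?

Every one of those liquids passes over the same column and tubing, our equivalent of the membrane or chamber. The rinse comes directly after the strongest standard, so anything left by that standard could be recorded as peptide washed from the pellet. We might then reformulate perfectly sound particles. The peak alone would not justify the conclusion.

Acidic peptide can in fact lag a whole injection behind in reversed-phase chromatography, probably by clinging somewhere inside. Concentrated solutions without protamine are especially prone, and stronger solvent is no sure cure. Here, though, there is a remedy that the other cases would never suggest, which is to add protamine to the vials.

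Mix 190 µL of each standard and each particle-free liquid with 10 µL of 1.5 mg/mL protamine, and see that they stay clear. That adds 75 µg/mL, a starting figure based on narrow experience. Then inject a protamine-only blank between the strongest standard and the rinse. Attribute the rinse's peak to the rinse only when that blank shows negligible peptide, and try a larger addition if it does not.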